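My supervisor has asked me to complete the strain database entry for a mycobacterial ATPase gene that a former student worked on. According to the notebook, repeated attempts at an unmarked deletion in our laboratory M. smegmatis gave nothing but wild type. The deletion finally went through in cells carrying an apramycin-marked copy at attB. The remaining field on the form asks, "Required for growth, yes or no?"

I cannot fill that in yet. The notebook shows that the mutant was hard to obtain, but it might thrive once made by a route that avoids sucrose and wild-type competitors.

I will try replacing the deleted strain's attB copy with an empty kanamycin-marked integrating vector, running an equal dose of the gene-containing version as my control. I will select with kanamycin alone, find apramycin-sensitive colonies and confirm that the gene is gone. If both vectors substitute about equally well, I enter "no" and freeze the null. If only the control does, I enter "yes" for those conditions.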